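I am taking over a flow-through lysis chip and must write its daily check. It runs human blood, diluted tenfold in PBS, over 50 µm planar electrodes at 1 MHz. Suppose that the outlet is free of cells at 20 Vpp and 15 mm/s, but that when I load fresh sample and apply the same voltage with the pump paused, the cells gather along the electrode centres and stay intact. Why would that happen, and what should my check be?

Stationary red cells can do just that in a chip that lyses flowing ones, so I would not call it a fault. It is known only from a passing observation, and the reason is unsettled. Negative dielectrophoresis probably pushes resting cells away from the strong fields at the electrode edges. Alternatively, flow may help to tear membranes that the field has weakened. Clearing under flow does need the field, and neither shear nor bulk heating alone explains its onset.

I can confirm the difference with 20 seconds paused and 20 seconds pumping, using fresh sample at the same voltage and starting temperature. Counting the effluent, with a power-off flush, will tell me whether the empty outlet is really trapping.

My daily check doesn't depend on the explanation. I want cells exiting for 10 seconds unpowered, vanishing from the outlet within about 20 powered seconds while still entering, and returning after switch-off. The outlet must stay well below 55 °C. I will run this at 15 mm/s, and recalibrate for any other speed, since faster flow needs more voltage.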